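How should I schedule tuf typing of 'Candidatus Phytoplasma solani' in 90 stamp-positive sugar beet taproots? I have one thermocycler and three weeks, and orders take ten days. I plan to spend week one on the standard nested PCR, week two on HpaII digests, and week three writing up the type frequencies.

Your timetable assumes that anything detected can be classified in one pass. When a different test does the classifying, some positives may drop out and some categories may merge, and you discover the need for more reagents late.

With beets, that PCR can leave nearly half untyped, and nobody knows why. HpaII also won't pick out tuf-d. You could reach week three with forty blanks and an inflated tuf-b count.

Order fusAF1, fusAF2, tufBR1 and TaiI today. Run the standard PCR while you wait. When they arrive, take the original extracts of all weak or negative samples through fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1, before attempting repeats or re-extraction. That should recover most. Move the digests to early in week three, running HpaII at 37°C and TaiI at 65°C in separate tubes, alongside references amplified with each primer system.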